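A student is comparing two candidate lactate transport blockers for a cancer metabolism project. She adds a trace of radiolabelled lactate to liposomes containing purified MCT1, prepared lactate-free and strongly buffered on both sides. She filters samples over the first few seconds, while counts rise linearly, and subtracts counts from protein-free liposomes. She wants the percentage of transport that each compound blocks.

Net uptake follows J = P × ([H⁺]out[lactate]out − [H⁺]in[lactate]in), where P is permeability. In glycolysing cells, inhibition also changes the bracket: lactate accumulates and can restore export, while acidification slows production. Recovery varies between labs and needs checking in any cells she later uses.

These liposomes make no lactate, however. Their pH is fixed and initial internal lactate is negligible, leaving J = P[H⁺]out[lactate]out. The concentrations match across tubes and cancel, so Jdrug/Jvehicle = Pdrug/Pvehicle. The usual calculation therefore holds, and percentage inhibition is 100 × (1 − Jdrug/Jvehicle).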